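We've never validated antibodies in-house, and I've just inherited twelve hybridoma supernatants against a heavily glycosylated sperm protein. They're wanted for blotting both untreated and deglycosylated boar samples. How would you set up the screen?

I'd screen all twelve directly by blot against both sample forms, since some may recognise sugars and others only the exposed protein.

1. Pool washed sperm from several boars and extract in SDS with protease inhibitors. Denature with DTT, add NP-40 to 1% to protect the enzyme, and incubate half with PNGase F and half without for two hours at 37°C. Digest fetuin alongside as a control.
2. Run repeating sets of ladder, mock and digest at 10 to 20 micrograms per lane. Transfer, stain with Ponceau and cut into strips.
3. Block and probe with each supernatant at 1:5 overnight at 4°C. Use a secondary that detects IgM as well as IgG, and include medium-only and secondary-only strips.
4. Keep clones whose band shifts down and sharpens. Signal lost after digestion may mean a glycan-dependent epitope, but PNGase F also converts each glycosylated asparagine to aspartate, which may spoil a peptide epitope spanning the site. A band with another clone on the same digest confirms the protein is still there. A persistent smear suggests incomplete digestion or O-glycans, so try adding sialidase and O-glycosidase.
5. Retry negatives neat and against unreduced extract, since some epitopes need disulfides.
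6. Titrate the best three and check specificity against a non-expressing pig tissue and, ideally, transfected versus untransfected cells.

If no clone sees both forms, use one for each. Subclone and freeze the winners early if you have the cells, or aliquot the supernatants if that's all there is.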